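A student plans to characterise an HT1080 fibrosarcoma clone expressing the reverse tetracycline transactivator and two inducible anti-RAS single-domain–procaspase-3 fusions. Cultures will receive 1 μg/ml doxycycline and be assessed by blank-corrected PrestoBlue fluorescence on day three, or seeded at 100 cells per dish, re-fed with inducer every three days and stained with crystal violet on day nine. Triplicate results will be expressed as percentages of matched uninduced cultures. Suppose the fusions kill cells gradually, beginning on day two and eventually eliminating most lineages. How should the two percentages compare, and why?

The two assays measure different things at different times. PrestoBlue reports resazurin reduction by all the metabolically active cells present on day three. Induced cultures will have grown more or less normally until day two, so they will have had only about a day of gradual killing. Many cells that are destined to die will still be reducing the dye, and the signal should be only moderately below that of the uninduced cultures.

A colony is scored only if its founding cell leaves enough descendants, conventionally at least 50, by day nine. Re-feeding maintains induction, so killing continues for about a week. A lineage that divides a few times and then dies contributes to the early metabolic signal but leaves no countable colony. Expressing counts relative to uninduced dishes corrects for plating efficiency.

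Doxycycline itself can affect mitochondrial metabolism and slow growth, but at 1 μg/ml any such effect is usually modest. It would be unlikely to erase the gap between one day of partial killing and the eventual loss of most lineages.

The colony percentage should therefore be substantially lower than the PrestoBlue percentage, although the exact values depend on the rate of killing. The day-three reading captures an early stage of the response, whereas the day-nine count reflects the cumulative loss of cells capable of sustained proliferation.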